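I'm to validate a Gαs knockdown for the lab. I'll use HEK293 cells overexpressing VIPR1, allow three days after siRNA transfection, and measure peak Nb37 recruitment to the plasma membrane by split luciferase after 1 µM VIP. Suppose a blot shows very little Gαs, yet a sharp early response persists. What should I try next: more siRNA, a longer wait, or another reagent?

All three options assume that whatever carries the signature must be my target. But signatures get defined in one context and can take in something different elsewhere, making the target seem more abundant. T cells with both CD25 and CD127 are mostly conventional in blood, for instance, whereas in breast tumours that rule also captures regulatory-like cells, possibly in mid-conversion.

My signature is Nb37 recruitment, and the other thing it captures is Gq/11 activation, which VIPR1 triggers in a short early burst. Gαs siRNA wouldn't remove that, so I might reject a good knockdown.

Nb37 and KB1691 both have this Gq/11-dependent response, so my next experiment is to inhibit it. Knockdown and control cells will each get 1 µM YM-254890 or matched DMSO for 30 minutes, continuing through the read. If Gq/11 explains the leftover peak, it should vanish. I'll judge the knockdown by comparing the responses that remain with inhibitor present.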